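What does an empty endpoint prove? In worm embryos, the enzyme that unwinds DNA can assemble on chromosomes without becoming active, then be missing by mitosis, perhaps because it is less stable. Looking only then wrongly implicates assembly.

In mixed stem cell cultures, a factor can trigger differentiation so effectively that its cells fall behind in growth. Days later too few remain to score, and the factor is overlooked. Each event happens, but its trace does not last.

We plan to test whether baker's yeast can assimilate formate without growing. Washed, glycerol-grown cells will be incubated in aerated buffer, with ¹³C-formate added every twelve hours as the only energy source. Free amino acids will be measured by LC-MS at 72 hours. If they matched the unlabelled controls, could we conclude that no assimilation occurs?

That inference asks a short-lived record to testify about three whole days. Labelled molecules could be lost like the enzyme, or swamped like the differentiating cells, making temporary assimilation look like none.

This is only a suspicion for baker's yeast. In resting Komagataella phaffii fed nothing but formate, however, label does rise and then fall despite further feeding, probably because starvation lets unlabelled biomass carbon take over the pools.

A blank would establish only that no label was detectable at 72 hours. Before claiming more, examine serine and methionine at 2 hours and especially at about 24 hours. Follow formate consumption between additions, and bring the main harvest forward if it collapses.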